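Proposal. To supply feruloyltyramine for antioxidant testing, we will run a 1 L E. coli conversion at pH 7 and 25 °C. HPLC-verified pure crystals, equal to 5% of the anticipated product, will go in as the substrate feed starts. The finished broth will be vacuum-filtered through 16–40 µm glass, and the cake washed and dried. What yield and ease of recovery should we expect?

Review. Contaminants brought in with the crystals would be a worry for antioxidant assays, but yours are verified pure. The weak point is the assumption that helping a solid to form will also help to recover it. Where added nuclei are plentiful, each receives little of the new material, and the resulting fines can seal a filter.

Here the nuclei are your crystals. Expect a normal titer, around 100 mM in a good run, and little supersaturation, followed by a filtration that may stall and leave much of your supply as unwashed slurry. The evidence for this is qualitative, and small particles are a probable explanation only.

I recommend omitting the crystals and accepting spontaneous nucleation. With ferulic acid fed at about 5 mM/h to a culture at OD600 50–75, dissolved product should briefly reach 1.4–2 mM, and respiration should fall by about half before recovering. Seeding would not have averted that fall or produced more compound. Filter the broth fresh, avoiding storage beyond two days at 4 °C, and wash once or twice with 30–50 mL of 2% HCl. On that route, filtrate losses below 0.5% and purity above 95% by mass are achievable.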